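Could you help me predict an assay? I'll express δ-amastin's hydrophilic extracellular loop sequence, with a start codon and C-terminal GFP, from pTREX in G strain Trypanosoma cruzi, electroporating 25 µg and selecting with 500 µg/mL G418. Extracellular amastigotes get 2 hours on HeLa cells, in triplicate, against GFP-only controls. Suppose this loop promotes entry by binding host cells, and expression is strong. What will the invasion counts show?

Let's draw where this protein ends up. Native δ-amastin is a membrane protein, and its hydrophobic segments take it into the endoplasmic reticulum membrane and on to the surface, with the loop facing outward. We have kept only the hydrophilic loop, a start codon and GFP. There is no signal peptide, transmembrane segment or GPI-anchor signal, and pTREX drives expression without supplying any of these. The loop is extracellular only because of the sequences we removed.

So our fusion will be made on free ribosomes and stay in the cytosol, with the parasite's plasma membrane between it and any HeLa receptor. With a full-length fusion we might worry about GFP or overexpression misdirecting a fraction of the protein. Here essentially all of it is misplaced, and strong expression only gives us brighter parasites.

Could enough escape to matter? Dying parasites or shed vesicles might release a little, but it would be greatly diluted in the medium. An unanchored loop also couldn't tether parasite to host. At high concentration it might compete with native amastin and reduce entry, but incidental leakage over two hours is unlikely to reach that level. The burden of expression and G418 selection should be largely shared by our GFP-only line.

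We should therefore expect invasion counts about the same as the GFP-only controls, even though the loop really does promote entry. That result would say nothing against the hypothesis. To test it, we should express full-length δ-amastin, or give the loop a trypanosome signal peptide and membrane anchor, and confirm exposure by antibody staining of live, unpermeabilised amastigotes. We could also preincubate HeLa cells with purified loop protein against a tag-only control, where we would expect competition to reduce invasion.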